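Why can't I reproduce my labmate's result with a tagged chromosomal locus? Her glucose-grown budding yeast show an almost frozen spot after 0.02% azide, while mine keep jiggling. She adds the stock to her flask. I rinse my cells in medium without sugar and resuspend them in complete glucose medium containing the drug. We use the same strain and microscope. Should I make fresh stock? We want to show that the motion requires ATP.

Your stock may be fine. You are performing different treatments despite using the same dose. Although a sugar-free wash sounds like extra stress, it weakens azide's effect, so expect roughly half the slowing seen with direct addition. Direct addition acidifies the cytosol more, which may explain the gap. Why washing protects cells is unknown.

1. Most importantly, split one log-phase culture and run both deliveries side by side with the same stock. Afterwards, choose one and keep it fixed.
2. For the direct arm, add azide to 0.02%. For the washed arm, wash about five times in sugar-free medium with spins of one to two minutes, then resuspend in 2% glucose medium with 0.02% azide. Measure both after 30 minutes. The washed version gives an ATP drop similar to starvation's.
3. Include untreated, starved and washed-then-refed controls, all at the same medium pH. The refed sample reveals what handling alone does.
4. Measure ATP with luciferase, cytosolic pH with calibrated pHluorin, and cell volume. Compare the arms by these readouts.
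5. Image every 0.5 seconds for a minute. Take K as the slope of the ensemble mean square displacement over the first ten lags, and report 1 − K(treated)/K(untreated).
6. Titrate potassium sorbate to each cytosolic pH you measured. In pH 5.0 medium, 2 mM gives about 6.4 and 8 mM about 5.9. Separately, match any shrinkage with 0.4–0.8 M NaCl, which barely changes ATP or pH.

If a matched control reproduces the slowing, you do not need ATP loss to explain it. Even your labmate's frozen spot does not establish ATP-driven motion, because strong acidification can slow particles while largely sparing ATP.

The evidence covers few particles and the pH link is correlative, so trust the direction more than the size until you have checked your own locus.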